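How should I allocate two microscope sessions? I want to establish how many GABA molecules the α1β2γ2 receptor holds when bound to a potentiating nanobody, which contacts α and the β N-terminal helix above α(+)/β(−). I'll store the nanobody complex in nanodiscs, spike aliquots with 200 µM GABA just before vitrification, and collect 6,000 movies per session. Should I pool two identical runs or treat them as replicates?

Best answer: Either way, both runs share a history in which the protein is pushed towards its closed state before seeing ligand. That can hinder entry, and repeating the preparation repeats the bias.

Your nanobody probably leans the contacted β subunit over enough to shut its loop C during storage. Both maps could then agree on one GABA per receptor, although the complex can hold two.

The mechanism is unproven, but a prebound potentiator can apparently keep saturating agonist out of that subunit's pocket from a distance. Spend session one on receptor incubated with GABA before nanobody, and session two on your present order, with concentrations matched and times recorded. Refine separately without symmetry, judging each contacted pocket against the uncontacted one in its own map. A closed, well-resolved pocket that is empty only with nanobody first would support exclusion, and the GABA-first map would give your count.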